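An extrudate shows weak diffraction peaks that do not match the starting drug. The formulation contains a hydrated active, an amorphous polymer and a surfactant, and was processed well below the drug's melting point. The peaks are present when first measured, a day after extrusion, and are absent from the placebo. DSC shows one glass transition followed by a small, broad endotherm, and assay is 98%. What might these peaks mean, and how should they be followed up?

The likeliest explanation is that the hydrate lost its water during extrusion and some drug ended up as a crystalline anhydrous form or lower hydrate. Well below the melting point, those crystals may never fully dissolve. The small endotherm would fit their dissolving into the polymer during DSC, although water loss can look similar. Neither a single Tg nor a 98% assay excludes a small crystalline fraction.

The next possibility is that the drug dissolved, then crystallized as another polymorph during cooling or overnight, helped by plasticization from water and surfactant. Less likely is a drug and surfactant complex, or surfactant crystallization induced by the drug, which the placebo would not reveal.

Start by comparing a slow diffraction scan with the known drug forms, the neat surfactant, and hydrate heated to the process temperature. Heat it both open and sealed, since trapped moisture can change which form appears. A match across several peaks largely settles the identity. Use TGA to see whether the endotherm coincides with water loss. If nothing matches, try Raman microscopy on the crystals and a heated mixture of drug and surfactant, and check HPLC for degradants.

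To find out when they form, examine fresh strand by diffraction and polarized microscopy immediately, then after a day and a week. Avoid hard grinding, which can change the form.

Crystals present at the die call for better venting, more mixing or residence time, and a higher temperature if stability allows. Finer drug also helps. If these fail, check the neat hydrate by DSC for an exotherm after dehydration, which suggests it turns briefly disordered and may recrystallize before the polymer softens. In that case only, try feeding it separately just before a kneading block, into polymer melted upstream and cooled to between the dehydration and recrystallization temperatures, torque permitting. Crystals that appear later call for less residual water, less surfactant, faster cooling and dry storage. If the surfactant is part of the crystalline phase, replace it.

Should the peaks persist, lower the drug loading or use a polymer that dissolves it better. Compare dissolution before and after storage before accepting any trace crystallinity, since it can seed further growth.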